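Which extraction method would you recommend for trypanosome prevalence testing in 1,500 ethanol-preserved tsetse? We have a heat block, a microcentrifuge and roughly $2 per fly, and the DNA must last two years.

I'd use proteinase K digestion followed by salting out, on just the head and proboscis. It needs only your equipment, usually costs under $1 per fly, and gives DNA that keeps for years frozen.

Including the abdomen inflates prevalence, because trypanosome DNA from a blood meal can linger there for about a week, but probably only a day in the head. Heads yield T. vivax, T. congolense and even T. brucei, though they miss infections confined to the midgut.

Dry off the ethanol, remove each head with its proboscis using a clean blade, and store the body separately. Grind with a clean pestle in 300 µL of lysis buffer (10 mM Tris pH 8, 400 mM NaCl, 2 mM EDTA, 1% SDS). Add 5 µL of 20 mg/mL proteinase K and digest overnight at 56 °C. Mix in 100 µL of saturated NaCl, spin for 10 minutes at full speed, and transfer the supernatant to an equal volume of isopropanol. Spin for 15 minutes, wash with 70% ethanol, air-dry and dissolve in 60 µL of TE. Store two aliquots at −20 °C.

Chelex is cheaper and quicker, but its crude extracts store less reliably, so it suits immediate testing. Silica columns are cleaner and save labour, making them the better choice if you can find generic ones within budget.

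Try 24 flies first, amplifying a tsetse gene from neat and 1:10 extracts to check for inhibition, and include a blank in every batch. Note which flies contain fresh blood, because a very recent meal can still make an uninfected fly test positive. The sensitivity of heads is uncertain, so test some matching abdomens if you can, remembering that extra positives may be meal residue or immature infections.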